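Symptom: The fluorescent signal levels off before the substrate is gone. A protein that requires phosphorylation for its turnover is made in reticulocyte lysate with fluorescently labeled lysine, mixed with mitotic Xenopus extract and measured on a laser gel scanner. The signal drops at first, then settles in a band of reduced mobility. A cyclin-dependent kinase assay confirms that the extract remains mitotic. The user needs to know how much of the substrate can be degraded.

The usual response is to extend the incubation or accept the leftover signal as undegradable, but neither checks the condition of the input. Whatever the label, reticulocyte kinases may phosphorylate the substrate as it is made. This can hasten its conversion in extract to a protected, hyperphosphorylated state, making the degradable share look too small.

Remedy:

1. Equilibrate desalting spin columns (about 6 kDa cutoff) in 20 mM Tris-HCl, pH 7.5.
2. Divide the translation into untreated, plain-bead and alkaline phosphatase bead portions. Incubate the last two for 30 minutes at 37°C. Avoid soluble phosphatase, which carries over.
3. Spin each through a column. Scan the inputs, and increase the enzyme beads if slower bands remain after treatment.
4. Mix 2 µL of each with 18 µL of one extract at 25°C and sample for an hour.
5. Divide the combined fluorescence of all substrate bands by its starting value.

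A later upper band and a lower final signal after phosphatase indicate the bias. Evidence beyond one protein is lacking, so retain the treatment only if it changes your result.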